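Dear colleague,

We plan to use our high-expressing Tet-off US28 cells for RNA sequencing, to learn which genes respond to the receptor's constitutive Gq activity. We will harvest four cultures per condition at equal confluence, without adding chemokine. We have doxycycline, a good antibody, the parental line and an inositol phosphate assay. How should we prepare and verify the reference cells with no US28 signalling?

Thanks for the outline.

Your reference must have zero output, yet your handiest switch only reduces the input. Wherever a small input sustains a large response, a severe reduction can leave much of that response intact. A Borrelia mutant that colonises poorly can still reach normal numbers in immunodeficient mice, probably because growth meets a ceiling.

Leaky US28 in repressed cells could likewise keep responsive genes switched on. They would differ little between your groups, and you would wrongly call them independent of the receptor.

US28 signals as though it had a large reserve, probably by saturating a downstream step. Expect about half the inositol phosphate signal after removing 90%, and don't accept a blank blot as proof of silence. Use receptor-negative cells as the reference, ideally a knockout of your clone. Assay inositol phosphates in the knockout, parental and repressed cells, dividing by total incorporated label. The knockout should match the parental background. Treat repressed cells as a low-expression group.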